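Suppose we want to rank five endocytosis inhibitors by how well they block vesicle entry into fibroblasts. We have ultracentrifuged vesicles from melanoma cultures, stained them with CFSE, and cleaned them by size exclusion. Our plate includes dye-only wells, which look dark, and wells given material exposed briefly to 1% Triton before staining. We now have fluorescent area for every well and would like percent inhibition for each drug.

Before ranking anything, ask what those drugs are blocking. The Triton wells may be nearly as bright as untreated wells, because surviving vesicles or protein aggregates can carry CFSE through the column. Call that zero, and your percentages become meaningless. Compare both eluates by particle counts, fluorescence, and electron microscopy. Bilayers in the treated eluate call for trying stronger lysis, while fluorescent particles without bilayers suggest further purification. Evidence on how often this happens is thin, so check your own preparation. Until then, subtract dye-only background and rank inhibition of cell-associated labeled material.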